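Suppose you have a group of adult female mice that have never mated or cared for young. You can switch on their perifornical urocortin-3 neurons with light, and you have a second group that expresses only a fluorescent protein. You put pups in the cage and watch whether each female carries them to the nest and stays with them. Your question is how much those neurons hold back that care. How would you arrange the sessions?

Most of you would begin with a baseline. But the test is also a lesson, and a single unstimulated meeting with pups can leave a female parental despite later stimulation. Your baseline may wipe out your effect. Screening for retrievers carries the same danger, and counterbalancing exposes half your animals to it.

So let them get used to the room and tether without pups, and have the light on for their very first encounter. Turn it off for the second and on for the third, a day apart, in both groups. Keep the lessons short, with two young pups opposite the nest for five minutes from first snout contact. A bite ends the test.

Measure retrieval and nest time, keeping non-retrievers as censored latencies, and test the group-by-session interaction. Watch session three especially. Controls should get better with practice, while stimulated females slip back.

The evidence on order is slim, and clearer for latency than for duration of care. In another circuit, pilot both orders. For mothers, this reasoning does not apply.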